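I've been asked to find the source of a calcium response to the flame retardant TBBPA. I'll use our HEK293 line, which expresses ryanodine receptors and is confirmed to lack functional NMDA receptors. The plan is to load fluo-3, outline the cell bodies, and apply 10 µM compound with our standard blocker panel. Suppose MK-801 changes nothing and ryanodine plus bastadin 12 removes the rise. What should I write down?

I need to think about when an unchanged trace under MK-801 would mislead me. That happens when NMDA receptors admit calcium without the entry showing in the cell-body signal. Cultured rat cerebellar granule cells behave this way at this TBBPA concentration in buffer without added magnesium. If I were working with those neurons, I would measure ⁴⁵Ca uptake with blocker-alone controls before excluding the receptors.

But overlooked NMDA receptor influx requires working NMDA receptors, and this line has none. Whatever keeps that influx out of a neuron's somatic trace, there is no such influx here to overlook. An ineffective MK-801 treatment is just what I should expect, and a tracer experiment would add nothing to that conclusion.

I'll run the panel as planned, express each cell's fluorescence as a percentage of its baseline, and compare treatments across independent platings. If the pattern is the one I've supposed, I'll write that the rise depends on ryanodine-sensitive stores, with no NMDA receptor contribution in this line.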